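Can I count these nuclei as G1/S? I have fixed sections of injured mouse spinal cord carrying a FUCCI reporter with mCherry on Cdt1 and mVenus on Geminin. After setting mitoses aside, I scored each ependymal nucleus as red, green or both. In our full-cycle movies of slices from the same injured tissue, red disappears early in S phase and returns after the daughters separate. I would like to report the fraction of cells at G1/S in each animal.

Best answer: Yes. Divide the number of double-positive nuclei by the total number of ependymal nuclei scored, including mitoses, and report that as each animal's G1/S fraction.

That calculation goes wrong when the Cdt1 probe comes back before division, while the Geminin probe is still present. Axolotl FUCCI can behave this way, so its double-positive nuclei include both G1/S and G2/M cells. Separating them takes an EdU pulse spanning G2 plus M, after which the unlabeled ones are scored as G1/S and the labeled ones as G2/M.

Your movies settle the matter for your tissue. Red returns only after division, so the colors overlap once per cycle, and you have no second population for EdU to separate. Findings on color order are mixed between labs, which is why anyone using a new construct or species should follow live cells through a whole cycle, as you have.

Go ahead with your existing counts. If you later want to argue that injury synchronizes the cells, you will need a time course.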